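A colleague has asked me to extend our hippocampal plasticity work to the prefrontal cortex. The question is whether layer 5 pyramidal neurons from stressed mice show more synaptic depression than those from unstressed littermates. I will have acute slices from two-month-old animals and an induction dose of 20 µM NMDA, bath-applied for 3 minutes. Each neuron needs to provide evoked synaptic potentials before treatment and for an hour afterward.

Most people would simply rinse with ACSF. In mature hippocampal slices, that leaves some neurons permanently depolarized, probably through lingering NMDA. If stress affects which cells I lose, selection could masquerade as altered plasticity.

I will instead have 100 µM APV arrive exactly as NMDA ends and run for 5 minutes, with 1.3 mM magnesium and 1 mM ascorbate in all my ACSF. This halts receptor activation yet allows depression in CA1. I cannot assume it transfers to cortex, so I will first check repolarization and lasting depression in both groups.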